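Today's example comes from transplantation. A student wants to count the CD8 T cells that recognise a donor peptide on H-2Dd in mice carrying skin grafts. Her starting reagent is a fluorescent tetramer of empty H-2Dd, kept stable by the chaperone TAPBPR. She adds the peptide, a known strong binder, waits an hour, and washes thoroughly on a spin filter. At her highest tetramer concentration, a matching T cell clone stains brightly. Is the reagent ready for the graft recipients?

Probably not, because an hour is too short. TAPBPR holds the groove wide, weakening peptide binding about a hundredfold, and even a strong binder loads slowly onto chaperoned H-2Dd. Her filter removed only the TAPBPR that had already let go. She should expect to need two to three times more tetramer for half-maximal staining than with complete loading, a loss that one saturating dose can conceal.

She should add ten moles of peptide per mole of MHC monomer and leave the mixture overnight at 4 °C. Do not count on warmth or extra peptide to buy back that time. Next morning, she blocks with a tenfold molar excess of biotin for an hour at room temperature and washes with about 1,000 volumes of PBS on a 100 kDa filter.

Then she runs SDS-PAGE beside a no-peptide control. The TAPBPR band, around 45–50 kDa, must be gone. Otherwise, she loads longer and verifies peptide binding. Evidence across peptides is thin, so she should also titrate her reagent on the clone alongside refolded and irrelevant-peptide tetramers.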